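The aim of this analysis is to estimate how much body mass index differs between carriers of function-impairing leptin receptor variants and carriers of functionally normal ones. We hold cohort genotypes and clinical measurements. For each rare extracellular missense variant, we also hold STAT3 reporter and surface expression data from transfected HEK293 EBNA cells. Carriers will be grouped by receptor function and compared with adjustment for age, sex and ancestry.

No variant will enter the normal group on existing data alone. Production cells may conceal defects in both measurements, perhaps through more efficient folding, and misplaced carriers could dilute the contrast. Before groups are fixed, apparent normals will be reassayed in hypothalamic cells and an unrelated non-production line, against each host's benign and pathogenic controls. Variants passing in both will count as normal, those failing in both as impaired, and the rest will be analysed separately. Because such concealment is poorly documented, we will rerun EBNA cells concurrently and report how many assignments change.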